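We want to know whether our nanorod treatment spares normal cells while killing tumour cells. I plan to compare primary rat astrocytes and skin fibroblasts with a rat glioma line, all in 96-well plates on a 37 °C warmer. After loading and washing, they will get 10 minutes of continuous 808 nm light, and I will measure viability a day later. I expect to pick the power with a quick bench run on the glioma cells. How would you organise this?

Choose the power on the warmer, using all three cell types. In mouse glioma and melanoma cultures, or some of them at any rate, a power that preserves viability at room temperature reduces it at 37 °C without any particles. This happens even though the medium gains only a couple of degrees on the bench, so a probe reading there cannot clear a setting.

Your rat cells may or may not share that response. If they do, injury from light alone could make the rods seem dangerous to astrocytes, or falsely selective for the tumour line.

Plate each cell type without rods, exactly as you will for treatment. If your beam is comparable to a continuous laser shining up through the plate, try 0.5–2.5 W in half-watt steps for 10 minutes at 37 °C. At 24 hours, compare viability with unirradiated wells that spent equal time on the warmer. Note where each type starts to decline.

Run the selectivity comparison at one power below the lowest of those thresholds, with laser-only wells for every cell type each time.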